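Dear student,

Watching a step in a polymer film flatten is meant to measure viscosity. On a nonstick coating, though, long chains also slide. Fix sliding at zero, and the fit explains the quick flattening with a viscosity several times too low, while matching the data nicely. Whatever we estimate pays for whatever we wrongly assumed. That brings me to your plan.

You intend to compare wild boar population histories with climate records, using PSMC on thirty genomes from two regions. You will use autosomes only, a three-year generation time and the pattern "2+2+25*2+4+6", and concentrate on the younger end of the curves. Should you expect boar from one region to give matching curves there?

You too are dictating part of a model. Your time pattern is the sliding assumption, and population size is the viscosity, free to take up the error. Many curves may match, but some could shoot up in one recent interval, tempting you to find a climatic cause for an imaginary boom and crash.

Your pattern splits the first interval, which cures such peaks in some genomes. In others of the same species it produces them, probably because each parameter rests on fewer events. I can't tell you how many.

A film can be calibrated on bare silicon, but you have no boar of known history. Instead, run every genome with the unsplit "4+25*2+4+6", your pattern and "1+1+1+1+25*2+4+6". Distrust any spike that vanishes under one of them, and keep, animal by animal, the pattern that minimizes isolated spikes.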